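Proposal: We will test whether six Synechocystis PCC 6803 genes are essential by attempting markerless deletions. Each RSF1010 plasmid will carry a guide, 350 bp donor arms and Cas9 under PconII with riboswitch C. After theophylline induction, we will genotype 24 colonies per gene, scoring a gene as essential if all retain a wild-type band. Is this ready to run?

Review: The plan treats a failure to finish as a biological finding, while using a tool set to run at low output. Whenever many copies must be altered, an underpowered tool can leave some behind, just as selection for a needed function would.

This organism has about twenty chromosomes per cell, and PconII designs edit it inefficiently, probably because induction yields too little Cas9. Dispensable genes could therefore keep their wild-type bands, and the list of essential genes would be too long. Riboswitch C does not even buy good protection, being leaky as well as weak.

Please rebuild before starting. Cas9 needs ample induced expression together with low background, and the best-supported arrangement is Ptrc, its 5′ UTR, the constant region and riboswitch B, copied as a unit. Select without inducer and edit on 0.25 mM theophylline. Delete a known dispensable gene in parallel, and check that each guide gives plentiful uninduced transformants and heavy killing on induction. Restreak mixed colonies on inducer before scoring them, and treat persistent ones only as candidates. Add PnrsB driving LVA-tagged MazF, so that successful deletions can be cured on nickel before their growth is assessed.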